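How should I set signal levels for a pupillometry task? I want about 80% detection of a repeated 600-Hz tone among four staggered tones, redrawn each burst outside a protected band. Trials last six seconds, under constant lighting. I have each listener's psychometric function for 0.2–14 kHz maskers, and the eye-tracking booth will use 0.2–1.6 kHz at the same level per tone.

Best answer. Your calibration comes from widely dispersed distractors, and your experiment packs them around the target. Such a change can impair selection far more than audibility calculations imply, probably because near neighbours are easily mistaken for the target. Levels borrowed from your existing functions would leave many people guessing, and their pupils might reflect giving up.

Three octaves of sparse random tones around the signal can mask roughly 20 dB more than the broad range, despite the same protected band. A density correction of a few decibels won't cover that, and neither will one common offset, since the best listeners have most to lose. For each person, measure threshold with the same four-tone level and timing, but with tones within a third of an octave of 600 Hz. Begin a staircase above that value using the booth's masker, and take your 80% point from it.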